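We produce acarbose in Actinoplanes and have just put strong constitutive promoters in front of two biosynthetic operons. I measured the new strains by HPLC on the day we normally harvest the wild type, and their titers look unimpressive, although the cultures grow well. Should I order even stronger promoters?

First find out whether production had finished. In Streptomyces, constitutive replacements can start production half a day late and prolong it by days. The evidence is limited, so test this in Actinoplanes. Measure acarbose and dry biomass in triplicate every 12 h, more often around onset, for at least 96 h and until every strain, including the wild type, plateaus. Compare each at its own best harvest. Track both operons' RNA to distinguish timing, strength and balance, because strengthening both further could lower your yield.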